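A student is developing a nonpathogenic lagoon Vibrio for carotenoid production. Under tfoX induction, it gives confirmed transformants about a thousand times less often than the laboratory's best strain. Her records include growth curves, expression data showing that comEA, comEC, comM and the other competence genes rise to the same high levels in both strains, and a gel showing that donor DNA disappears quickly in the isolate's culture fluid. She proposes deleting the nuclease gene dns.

**Question 1. Is the deletion the right next step?**

Yes. Poor transformation under tfoX sometimes reflects a shortage of the second regulator, QstR. In that case, comEA, comEC and comM are weakly induced, and expressing tfoX and qstR together is worth trying before any deletion. Here those genes reach the same levels as in an efficient strain, so QstR is doing its job. There is no reason to add more or to alter quorum sensing. The disappearing donor points toward nuclease activity, as she suspects.

**Question 2. How should she carry out the test?**

She should first delete dns by allelic exchange and confirm the deletion by PCR. Next, she should induce tfoX in the parent, the mutant and the reference strain, using at least three independent cultures of each. Every reaction receives the same amount of donor, such as 300 ng with strain-matched 3 kb arms, and each strain also needs a no-DNA control.

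After recovery, she plates on selective and nonselective media. Frequency is resistant colonies divided by viable cells, corrected for dilution and plated volume. She compares replicates on a log scale and reports any zero as below one divided by the viable cells screened. Finally, she verifies integration in several colonies and repeats the gel with the mutant's culture fluid.

**Question 3. What would justify adopting the mutant?**

Longer donor survival together with a reproducible rise in frequency would support Dns as the obstacle. The size of the gain cannot be predicted from her gel. If the DNA still vanishes, she should look for another nuclease.

She should also confirm that growth and carotenoid yield remain acceptable. Before planning simultaneous edits, she should supply an unselected edit alongside the marker and measure the fraction of resistant colonies that carry it, because a better single-marker frequency does not guarantee good co-transformation.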